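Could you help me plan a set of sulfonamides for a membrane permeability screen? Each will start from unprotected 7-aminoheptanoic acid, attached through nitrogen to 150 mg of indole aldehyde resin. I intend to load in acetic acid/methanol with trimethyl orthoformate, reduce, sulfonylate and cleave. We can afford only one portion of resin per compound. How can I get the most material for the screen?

Loading caps your final yield, so replace the orthoformate with molecular sieves. Despite the acid, expect roughly three times as much anchored amino acid.

For each portion, dissolve twenty equivalents of amino acid in 7.5 mL of glacial acetic acid. Add this to the resin and 5 g of 3 Å sieves in 5 mL of dry methanol. After 18 hours of shaking at 37 °C, decant the resin off the sieves and reduce with NaBH3CN, venting in a fume hood for hydrogen and possible HCN. Rinse out the dust, measure loading and calculate your sulfonylation reagents from that figure.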